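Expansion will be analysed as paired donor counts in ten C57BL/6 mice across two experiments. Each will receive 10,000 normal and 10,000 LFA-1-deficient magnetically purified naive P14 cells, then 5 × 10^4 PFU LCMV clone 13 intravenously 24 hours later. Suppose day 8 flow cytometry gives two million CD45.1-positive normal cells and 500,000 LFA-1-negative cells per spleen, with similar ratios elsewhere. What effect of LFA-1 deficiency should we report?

Let's follow a deficient P14 cell from the injection. During its first 24 hours, it enters lymph nodes poorly because firm arrest there relies heavily on LFA-1. Could it simply miss priming, or end up somewhere we aren't counting? It can still reach the spleen, where intravenous virus delivers abundant antigen. Redistribution would have to hide three quarters of its expected descendants, and the similar ratios elsewhere argue against that.

Next it meets antigen-bearing dendritic cells. It holds on less firmly than its normal neighbour, so it may start dividing later, divide less or survive less well. Both share the same virus load and cytokines, which makes the difference intrinsic to the cell under competition.

On day 8, we identify its descendants by the absence of LFA-1. Could host cells contaminate that gate? Normal CD8 T cells express LFA-1 and increase it on activation, while our knockout stays negative. Among live, single CD8 T cells, the separation should therefore be good. We would need on the order of a hundred thousand misclassified cells to shift the ratio appreciably, which is unlikely with clean staining and would make us understate the defect.

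With equal inputs, we divide 500,000 by two million and get 0.25. We should report that LFA-1 deficiency reduces day 8 P14 accumulation about fourfold, or 75%, relative to normal cells in the same host, with an interval from the within-mouse log ratios. This is reduced net expansion, which combines recruitment, division and survival.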